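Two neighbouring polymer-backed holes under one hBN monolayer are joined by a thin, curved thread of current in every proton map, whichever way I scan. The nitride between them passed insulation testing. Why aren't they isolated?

Most likely a wrinkle in the hBN spans the two holes and forms a channel underneath. Protons can cross the intact monolayer along the wrinkle, then travel through that channel to either hole. It probably holds water, though the filling is uncertain. Your insulation test shows that the nitride doesn't conduct, but says nothing about a path on top of it. A curve that stays put when you change scan direction is very unlikely to be a scanning artefact.

The quickest check is tapping-mode AFM, overlaid on the current map:

1. A continuous ridge supports the wrinkle. It may be only a few nanometres high and much narrower than the thread, whose width is set by the meniscus. Choose holes under flat regions. Transferring again with slower, warm lamination may help, but applying the polymer also creates wrinkles.
2. A broader, uneven trail suggests trapped residue or polymer providing a wet path. Clean the nitride and anneal the next flake before adding the polymer backing.
3. A slit or groove suggests a crack in the flake or a surface scratch that wicks electrolyte. That calls for another region or a new device.

If AFM is inconclusive, lower the humidity and remap. A thread that fades much faster than the hole centres supports a water-filled path.

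For now, treat the pair as one connected system and leave it out of per-hole or per-area statistics. Take your blank from flat supported hBN, away from wrinkles and rims. Screening future devices by dark-field microscopy or AFM, after the polymer is on, will catch most bridging wrinkles before you spend time mapping.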